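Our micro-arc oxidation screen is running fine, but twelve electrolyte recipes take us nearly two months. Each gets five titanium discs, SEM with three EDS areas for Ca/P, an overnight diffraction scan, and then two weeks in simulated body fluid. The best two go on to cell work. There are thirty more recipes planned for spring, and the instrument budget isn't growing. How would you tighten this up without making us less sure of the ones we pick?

Run it as a funnel, so only promising recipes reach diffraction and simulated body fluid. Coat two discs per recipe in separate runs, check them by SEM/EDS, and drop those with cracking, poor coverage or little calcium and phosphorus. Reject none on Ca/P alone, which predicts bioactivity poorly and, measured face-on, may misrank rough, layered coatings.

Give survivors a 20 to 30 minute scan over 20 to 40 degrees two-theta (copper radiation), usually enough for anatase and rutile. Take the best eight to five discs and soak them simultaneously in separate bottles, alongside your current winner. Reserve overnight scans for the final three or four, so your picks still get every test. If Ca/P decides between them, run three EDS line scans across a polished section of each, unsoaked. Average the outermost 2 µm (less if that reaches the inner titania) and check against diffraction.

First, apply these cutoffs to your twelve finished recipes, using just two discs' data each. If either winner would have been dropped, loosen them before spring.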